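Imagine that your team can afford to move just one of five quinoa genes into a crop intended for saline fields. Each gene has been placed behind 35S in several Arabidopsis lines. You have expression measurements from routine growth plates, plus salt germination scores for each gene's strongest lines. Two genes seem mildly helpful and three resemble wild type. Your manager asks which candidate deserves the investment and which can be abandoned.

Data like these usually come from two separate sets of plates. Someone extracts RNA from comfortable seedlings, and later someone scores stressed seeds. We connect the two because we call the promoter constitutive. Yet stress can alter both transcription and RNA survival. Your best gene might have lost its transcript just when it was needed, so before ranking genes, you must choose their lines by expression under salt.

First, grow every line and wild type on control and salt media, with at least three independent pools per condition. Use the assay's dose and harvest within its scoring window, perhaps at 48–72 hours. Salt delays development, so consider adding same-stage seedlings given 24 hours of salt or mock treatment.

Second, confirm that your references are stable, and subtract their mean Ct from the transgene Ct. That is ΔCt.

Third, calculate retention as 2^−(ΔCt stress − ΔCt control). A value near one means steady expression, while a rise of two cycles leaves a quarter. Weigh any decline against your biological replicates.

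Fourth, and most importantly, rank each gene's lines by stressed ΔCt, lowest first. Judge tolerance in those lines, with retention written alongside.

What if expression collapses? In one line, that suggests an insertion effect, so substitute another. Across independent lines, it implicates the construct, and you cannot yet reject that gene. Try an unrelated reporter with the same promoter and terminator. If it stays stable, search your transcript against the host's stress-induced microRNAs, even those with no known link to its family. Disrupt candidate sites with synonymous changes and make new lines. Then grow native lines, recoded lines and wild type together under both conditions, checking that the recoded transcript persists and that downstream genes and germination follow its level.

The evidence here is narrow. We do not know how common the loss is, microRNA cleavage remains a prediction, and recoding or new insertions can change expression in other ways. Nor would transcript loss alone explain lines doing worse than wild type. So measure routinely, recode only after seeing a drop, and then decide where the money goes.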